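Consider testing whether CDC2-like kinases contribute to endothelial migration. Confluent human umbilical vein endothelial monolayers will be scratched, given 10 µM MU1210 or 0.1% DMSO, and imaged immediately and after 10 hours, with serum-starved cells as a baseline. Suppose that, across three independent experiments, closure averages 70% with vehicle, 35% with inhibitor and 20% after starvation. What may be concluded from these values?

What I am measuring is cell-free area, which shrinks as cells crawl, spread or divide, and grows if they detach. Division can contribute little, because these cells take roughly a day to double, and ten hours of it is unlikely to explain 35 percentage points.

Could dying cells mimic slow migration? To halve closure, I would expect substantial injury, with rounding and holes behind the wound edge visible in the same images. That seems unlikely over such a short exposure, although closure above the starved baseline does not itself prove viability. An intact monolayer at ten hours would largely settle it.

If these kinases played no part, I would expect about 70% closure unless the drug hit something else. At 10 µM, some inhibition of related kinases such as HIPKs or DYRKs is plausible, which limits how firmly I can name the target.

I conclude that MU1210 halves wound closure, removing about 70% of the response above the starvation baseline (35 of 50 points), most likely by slowing migration. This supports a contribution from CDC2-like kinases, while a firm assignment would need knockdown or a structurally unrelated inhibitor.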